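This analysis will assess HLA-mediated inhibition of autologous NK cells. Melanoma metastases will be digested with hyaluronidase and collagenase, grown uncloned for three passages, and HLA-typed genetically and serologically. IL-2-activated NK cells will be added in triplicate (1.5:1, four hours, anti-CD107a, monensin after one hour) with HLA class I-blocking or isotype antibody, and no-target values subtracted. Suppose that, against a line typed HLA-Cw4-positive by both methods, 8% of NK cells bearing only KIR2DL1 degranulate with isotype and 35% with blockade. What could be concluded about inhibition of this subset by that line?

I'm thinking about what this assay inherits from work on uniform lymphoid targets: it assumes that the typed HLA is actually displayed on most cells. An uncloned melanoma line could contain Cw4-deficient cells and still type positive. But those cells would trigger KIR2DL1 cells without blockade, raising the isotype value and narrowing the gap. With 8% against 35%, they could explain some residual response, but they are unlikely to dominate.

I also wonder whether antibody coating the tumour could trigger CD16, which a nonbinding isotype would not control for. It would have to supply most of a 27-point rise to overturn the reading. The usual blockers are mouse antibodies, which as IgM or F(ab')₂ do not engage CD16 and as intact IgG generally engage it modestly. If intact IgG is used, NK cells lacking HLA-specific inhibitory receptors in the same wells offer a rough check.

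I would conclude that this line substantially inhibits the KIR2DL1-only subset through HLA class I, most plausibly through Cw4, a KIR2DL1 ligand, although pan-class I blockade does not identify the allele. The cells can recognise the tumour, but inhibition suppresses roughly three quarters of their degranulation. That describes the line overall, without showing that every tumour cell is protected.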